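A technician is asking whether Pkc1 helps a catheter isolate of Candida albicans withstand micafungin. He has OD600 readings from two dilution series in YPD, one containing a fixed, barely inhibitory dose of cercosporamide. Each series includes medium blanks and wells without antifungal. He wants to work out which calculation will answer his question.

The partner drug is micafungin, which is compatible with cercosporamide. Write each reading as OD = blank + G × R, where G is growth without antifungal and R is the fraction remaining. Then R = (OD − blank)/G, using each series' own G.

Blocking a protective kinase lowers R, whereas interference raises it, so the two can cancel. That danger arises when cercosporamide accompanies terbinafine, which calls for staurosporine instead. With micafungin, the ordinary comparison holds. Find the lowest concentration giving R ≤ 0.2 in each series. A lower value with cercosporamide supports Pkc1 involvement.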